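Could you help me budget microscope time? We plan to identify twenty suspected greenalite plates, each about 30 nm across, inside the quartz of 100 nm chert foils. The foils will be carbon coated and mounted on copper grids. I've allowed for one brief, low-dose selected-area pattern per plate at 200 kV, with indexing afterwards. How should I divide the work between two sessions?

Charging often eats up time with chert, but your carbon coat should control that. What affects the schedule more is that each target lies within a much larger crystal. A host in the beam path dominates the pattern and rediffracts the target's beams, making spots that belong to neither lattice. Here about 70 nm of quartz accompanies each plate, so you could finish with twenty patterns that won't index even after subtracting quartz.

For reasons unknown, quartz in such foils amorphizes faster than greenalite, so book time to let the beam erase its reflections. Begin session one with calibration and any texture images or valence measurements. On an expendable plate, take a pattern, then illuminate the whole selected area at imaging intensity, condensing gradually if needed but never fully. Stop when a halo near 4 Å replaces the quartz spots, and check that the mineral spots haven't moved. Use that exposure to budget session two, adding time to tilt each plate edge-on and record both the 7.2 Å basal spacing and the roughly 23 Å superlattice.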